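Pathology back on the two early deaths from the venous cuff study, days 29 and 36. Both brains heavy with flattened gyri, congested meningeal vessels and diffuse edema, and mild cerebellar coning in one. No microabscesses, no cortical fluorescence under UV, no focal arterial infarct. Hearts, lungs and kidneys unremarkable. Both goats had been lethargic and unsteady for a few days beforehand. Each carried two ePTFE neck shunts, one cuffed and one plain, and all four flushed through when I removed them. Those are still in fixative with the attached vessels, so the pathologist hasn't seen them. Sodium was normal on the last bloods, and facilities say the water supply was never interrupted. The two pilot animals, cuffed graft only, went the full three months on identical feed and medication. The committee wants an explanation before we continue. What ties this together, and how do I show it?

My best bet is cerebral venous hypertension from narrowing of both jugular outflows. Goats drain the head mainly through the external jugulars. Assuming these are carotid to jugular grafts, your pilots kept one normal outlet, while these two had none in reserve. Intimal hyperplasia near the venous anastomoses can narrow both within about four weeks, explaining the delay, congestion and edema. A graft can flush freely while the vein beyond it is obstructed. Bilateral shunts don't have this effect everywhere, so confirm it in your specimens.

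Next is jugular or dural sinus thrombosis, which would also mean revisiting your antithrombotic regimen. Bilateral carotid steal could contribute and would call for lower shunt flow, but explains the congestion poorly. Your findings argue against salt poisoning, listeriosis and polioencephalomalacia.

Send the pathologist all four grafts now, with vessels attached, side and orientation marked, and no further flushing. Ask for serial sections through each venous anastomosis and the vein on both sides, with H&E, an elastic stain and lumen measurements. Narrowing of both outflows with dilated, thickened cranial veins would be strong support, although high flow alone can raise pressure. Have any retained dura checked for thrombi, and search the records for facial swelling or reversed jugular flow.

Scan any surviving bilateral animals today for cranial jugular flow direction, outflow stenosis and distal carotid flow. Bilateral narrowing threatens the brain and needs prompt veterinary review, even in a bright goat with good graft flow. The most direct test is to measure cranial jugular pressure under anesthesia while briefly occluding each graft. High pressure that falls on occlusion implicates the shunts, persistently high pressure suggests fixed obstruction, and normal pressure with reversed carotid flow favors steal. Lethargy, unsteadiness, head swelling, head pressing, blindness or seizures warrant immediate veterinary assessment for shunt ligation or euthanasia.

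Give the committee this as a working diagnosis, and propose one shunt per goat with the opposite jugular untouched, randomized by side and to cuffed or plain. Include weekly duplex of the graft and both jugulars, daily neurological checks and agreed humane endpoints. This precaution preserves an outlet, but the grafted vein can still narrow. If histology is inconclusive, offer a terminal study measuring venous and intracranial pressures with neither, one and both shunts open.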